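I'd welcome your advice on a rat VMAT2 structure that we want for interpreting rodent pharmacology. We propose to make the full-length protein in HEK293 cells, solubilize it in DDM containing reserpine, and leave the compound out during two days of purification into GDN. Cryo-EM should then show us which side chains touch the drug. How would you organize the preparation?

I would build it around dosing the finished protein, because even reserpine can be absent after an early addition. Truncated human VMAT2 from Pichia, exposed only during extraction, partly ends up attached to host cytochrome c oxidase with nothing in its site. Fresh drug binds that purified complex, although no proton gradient remains. Other groups' results are mixed, and whether full-length rat protein from mammalian cells shares this behavior is an open question, so begin as follows.

1. Collect the gel filtration peaks separately and reserve some of each. Identify any large species by gel and mass spectrometry against human proteins, as its size alone can't establish an oligomer or a drug complex.

2. Give the remainder 100 µM reserpine and leave it for 2 hours on ice.

3. Strip free drug from reserved and treated aliquots. Measure reserpine by LC-MS, subtract the micelle contribution using a nonbinding mutant, and divide by the moles of transporter.

Make step 2 permanent unless the reserved aliquots are already fully occupied.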